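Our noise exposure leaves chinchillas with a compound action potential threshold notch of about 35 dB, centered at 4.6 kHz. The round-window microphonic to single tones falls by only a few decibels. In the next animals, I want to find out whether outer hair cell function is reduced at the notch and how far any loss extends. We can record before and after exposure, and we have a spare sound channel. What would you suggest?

Put a suppressor at 4.6 kHz and your probe about an octave beneath it, at 2.2 kHz. The suppressor saturates cells at the notch, where this probe's currents add almost in phase. Their share should be roughly 8 dB below the full microphonic. A probe beside the suppressor would peak there, and cancellation would leave a share roughly 18 dB below. Single tones understate the injury because healthy basal cells dominate them.

Play the probe at 30 dB SPL and the suppressor at 55 dB SPL through its own speaker. At the probe frequency, calculate the complex difference between unsuppressed and suppressed responses. Collect about 13 times your usual averages for each, and repeat the baseline to confirm at least 6 dB of clearance above noise.

To find the edges, sweep both tones at that ratio and graph the loss against suppressor frequency. Once probes fall below 2 kHz, steep phase slopes warn of neural pickup.

If outer hair cells account for your notch, expect a dip of around 15 dB. That estimate is provisional, so verify that a second ratio puts the dip in the same place.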